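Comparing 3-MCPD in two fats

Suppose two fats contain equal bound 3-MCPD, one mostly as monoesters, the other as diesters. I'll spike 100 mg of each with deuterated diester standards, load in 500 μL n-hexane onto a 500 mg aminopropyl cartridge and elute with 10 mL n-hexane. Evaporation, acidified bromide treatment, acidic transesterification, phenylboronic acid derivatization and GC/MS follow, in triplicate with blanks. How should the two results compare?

Equal results require both ester forms to reach the detector in the same proportion as the deuterated standard. At spiking, that standard is a close match for the diesters, but monoesters differ in carrying a free hydroxyl group.

This matters on the cartridge. Aminopropyl silica retains hydrogen-bonding compounds, and n-hexane is a very weak eluent. Diesters travel broadly with the triacylglycerols, and any incomplete recovery is shared by the standard and corrected. Monoesters behave more like partial glycerides and stay on the sorbent. The 100 mg fat load could displace some, but equal results would require them to elute as efficiently as diesters, which is unlikely without a more polar solvent.

Evaporation should lose little of these involatile esters. Bromide treatment converts glycidyl esters to bromopropanediol esters, which are measured separately. Transesterification releases the same 3-MCPD from either ester form, after which analyte and standard share losses through extraction, derivatization and GC/MS. None of these steps can restore material left on the cartridge, and good standard recovery, clean blanks and tight triplicates would not reveal its absence.

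The monoester-rich fat should therefore read substantially lower, reporting little more than its diester fraction, while the diester-rich fat should read near its true content. For example, a fat with 80% of its bound 3-MCPD as monoesters could give roughly a fifth of the true value. To measure the total, the cartridge should be omitted or the monoesters eluted with a more polar solvent, such as hexane with ethyl acetate, with recovery verified using a monoester standard.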